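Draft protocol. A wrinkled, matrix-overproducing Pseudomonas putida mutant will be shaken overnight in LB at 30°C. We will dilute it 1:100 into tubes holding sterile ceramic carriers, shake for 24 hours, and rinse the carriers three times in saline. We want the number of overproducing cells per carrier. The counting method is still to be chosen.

Comments. Many divisions separate the chosen colony from the count, and the trait of interest consumes resources throughout. Under those conditions, cells that stop paying tend to gain ground. Copies of a viral reporter inserted into dividing T cells, for example, can dwindle within days, probably because cells expressing it are outgrown by silent neighbours.

Here the quiet competitors would be smooth variants making less matrix, and any total count would credit them as overproducers. In the related P. fluorescens wspF mutant, an overnight shake and a day on beads can give 20–40% smooth colonies, probably suppressors. Attachment evidently doesn't keep a population pure. Your strain may differ, so choose a method that will tell you:

1. Start at least three cultures from separate wrinkled colonies, with no extra liquid passages.
2. Disperse each inoculum and plate a sample.
3. Release and disperse the carrier cells, and plate dilutions.
4. Score both sets of plates against parental colonies of the same age.
5. Report wrinkled and total counts per carrier, with the smooth fraction before and after attachment.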